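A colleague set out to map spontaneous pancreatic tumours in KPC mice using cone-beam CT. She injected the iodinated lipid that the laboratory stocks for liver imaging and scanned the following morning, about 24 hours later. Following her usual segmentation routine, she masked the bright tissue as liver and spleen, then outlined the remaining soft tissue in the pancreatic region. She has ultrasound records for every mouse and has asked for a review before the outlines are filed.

The scans are suitable, but the mask probably removed tumour. Her routine assumes that a stroma-rich, poorly perfused cancer will exclude a liver agent. The stocked agent is Fenestra LC, for which that assumption fails in KPC mice. It mainly shows vessels after an hour, yet over a day it accumulates in the tumour. The result is an uneven mass whose brightest areas resemble liver and whose dimmest resemble kidney. Her outlines may contain just the dim areas, along with unrelated soft tissue.

She should revise the work in this order.

1. Remove the mask and return to the original images.
2. Confirm that liver and spleen enhanced, and note the kidney's appearance as an example of low uptake.
3. Identify liver and spleen from their form, position and continuity across slices.
4. Inspect everything else that the mask removed, looking for a patchy mass in the pancreatic region.
5. Outline that mass in full. Simply reversing the threshold would lose its poorly enhanced portions.
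6. Compare each location with ultrasound, and with dissection when available.
7. In a few animals, scan the excised tumour alongside liver, spleen and kidney to establish that the signal lies within the tumour itself.

If she needs another look this week, she should assess the residual contrast before reinjecting. A single dose can remain visible for six days or more, with enhancement strongest at the tumour's edge by day six. Each scan at 60 kV, 0.8 mA and 1440 projections adds roughly 6 cGy.

The independent checks matter because this behaviour has only been described qualitatively, and its mechanism is unknown. She should neither adopt a fixed Hounsfield value nor claim that the enhanced edge separates cancer from the diseased pancreas around it.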